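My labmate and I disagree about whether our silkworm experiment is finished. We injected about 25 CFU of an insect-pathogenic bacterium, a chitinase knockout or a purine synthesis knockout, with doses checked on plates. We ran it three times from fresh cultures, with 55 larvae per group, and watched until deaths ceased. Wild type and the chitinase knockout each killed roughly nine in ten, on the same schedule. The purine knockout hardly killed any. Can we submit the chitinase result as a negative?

You can, and the deciding detail is that roughly one larva in ten survived wild type.

Negatives from very lethal bacteria become doubtful when the dose leaves no wild-type survivors. Even a few dozen cells can then swamp the host and hide a modest defect. Your purine knockout would offer no reassurance in that situation, because a crippled strain can stand out even in a saturated assay.

Your dose already sits just below complete lethality, which is where a modest defect has a good chance of appearing. Nor can random sampling of cells explain those survivors. At a mean of 25, the Poisson chance of receiving none is exp(−25), effectively zero. You also matched the inocula and waited out the late deaths, so I see no reason to hold the paper for another titration.

Do the ordinary log-rank comparison of each knockout against the wild type injected alongside it. Present time to death and the surviving fractions with confidence intervals. Say that deleting the chitinase had no detectable effect at 25 CFU by injection. Whether it matters when silkworms eat the bacterium is a separate question.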